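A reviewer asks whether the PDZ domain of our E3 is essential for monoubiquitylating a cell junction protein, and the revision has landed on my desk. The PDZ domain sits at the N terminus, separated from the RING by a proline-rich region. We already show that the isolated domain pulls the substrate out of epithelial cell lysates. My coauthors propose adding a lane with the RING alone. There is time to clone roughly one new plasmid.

Our pulldown establishes that the PDZ domain can bind. It leaves open whether the remainder of the ligase binds too. The proposed lane would not settle that if it came out negative, since it loses the proline-rich region as well. Wrecking a conserved PDZ residue has its own weakness: the broken domain stays on the protein and may inhibit an otherwise competent enzyme.

My one plasmid will start immediately after the predicted PDZ fold and run to the natural C terminus, with the whole proline-rich region included.

I will check substrate association first and use a separate tagged ubiquitin pulldown to look for the monoubiquitylated band. Wild type sets the reference, while vector and RING-dead lanes reveal what the cells do on their own. Expression has to be similar throughout.

If both activities remain, our reply will say that the domain is sufficient for binding yet dispensable in this setting. If they vanish, I will call the question unresolved and request time for a second boundary and a folding check.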